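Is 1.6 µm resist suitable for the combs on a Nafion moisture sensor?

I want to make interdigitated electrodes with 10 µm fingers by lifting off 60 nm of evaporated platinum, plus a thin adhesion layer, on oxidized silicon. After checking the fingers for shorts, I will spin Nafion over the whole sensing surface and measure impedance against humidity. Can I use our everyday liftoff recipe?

The resist height you need depends on what is being lifted off. When that is spin-cast Nafion in millimeter-scale pads, about 15–20 µm helps, although only practical experience vouches for it. Your Nafion goes on after the resist is gone, so the only layer being lifted off is thin evaporated metal, which standard resist handles well. Expose and develop the combs, evaporate, strip in your normal remover, and probe for shorts as planned. Yes, use your everyday 1.6 µm recipe.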